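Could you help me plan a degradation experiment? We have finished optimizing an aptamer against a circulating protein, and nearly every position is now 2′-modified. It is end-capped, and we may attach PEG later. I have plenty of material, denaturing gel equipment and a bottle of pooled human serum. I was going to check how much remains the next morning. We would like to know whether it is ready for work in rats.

Your overnight result would depend heavily on that bottle, since human sera can give half-lives more than an order of magnitude apart. The essential changes are to use several sera and to put a clinically proven comparator in each.

1. Source at least three independent human sera without heat inactivation, and do not mix them. Add rat serum, but do not assume it predicts human behaviour.
2. Order a comparator of similar chemistry, such as the pegaptanib oligonucleotide. Leave off PEG and match your end protection where possible. Plain RNA is unsuitable because almost any serum destroys it quickly.
3. Rank the sera by how fast they degrade the comparator. Freeze aliquots of the fastest for later candidates.
4. Incubate both aptamers in parallel in every serum at 37 °C, at identical concentrations and serum fractions. For time zero, quench the serum before adding aptamer. Collect at 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours, adjusting until several points bracket each half-life.
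5. Measure the full-length fraction by denaturing PAGE and fit exp(−kt). The half-life is 0.693/k. If over half survives to the end, give a lower bound.
6. Report your half-life divided by the comparator's for each serum. If both stay intact, find a more reactive serum.
7. Advance if yours does at least as well in reactive serum and persists long enough for your purpose in ordinary sera. Redesign if it reproducibly trails. Repeat narrow outcomes independently, and verify that surviving material binds.

The schedule and decision rule are starting points, and how often highly reactive sera occur is uncertain. Pegaptanib is an eye drug, so beating it does not prove systemic usefulness. Circulation time also depends on kidney clearance and must be measured in vivo. Finally, do not count on PEG to rescue a fragile aptamer, because its protection may be less than twofold.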